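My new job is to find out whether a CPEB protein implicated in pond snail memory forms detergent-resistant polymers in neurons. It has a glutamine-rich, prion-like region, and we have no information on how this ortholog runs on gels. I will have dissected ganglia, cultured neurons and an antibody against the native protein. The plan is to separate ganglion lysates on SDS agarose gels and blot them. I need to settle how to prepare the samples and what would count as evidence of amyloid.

I should run every lysate both unheated and boiled, and look for polymers in each lane.

My first instinct was to require an unheated smear that collapses on boiling. However, amyloid-forming YFP fusions of Ogataea methanolica Sup35, expressed in Saccharomyces cerevisiae, fail that test. Both N and NM polymers partly withstand boiling, and the N polymers do not enter the gel until boiled. If those polymers are very heat-stable and start out too big for the pores, that behavior would make sense. A native snail protein may behave quite differently, but I cannot count on the usual pattern. Nor can I just boil everything, since that erases polymers such as those of S. cerevisiae Sup35.

At the bench I will do the following.

1. I will clear the ganglion lysate at 1,600 g for 10 minutes and bring it to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol.
2. I will divide it, leaving one tube at room temperature for 7 minutes and boiling the other for 7 minutes.
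3. I will treat [PSI+] yeast lysate identically as a heat-sensitive control.
4. I will run all the pairs on one 1.8% agarose gel with 0.1% SDS, probe for CPEB and Sup35, and confirm that the boiled control collapses.

It seems sensible to count a CPEB smear in either lane as evidence, whether or not heat removes it. A smear cannot establish structure, though, and one in the boiled lane might have formed in the tube. So I will also look in neurons for CPEB assemblies that stain with 30 μM thioflavin T for 20 minutes and survive 10% 1,6-hexanediol for 10 minutes with a permeabilizing agent. I need both results, since condensates can become hexanediol-resistant without detectable filaments.

I will request enough ganglia for two lanes per sample and make no negative call until I have read both.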